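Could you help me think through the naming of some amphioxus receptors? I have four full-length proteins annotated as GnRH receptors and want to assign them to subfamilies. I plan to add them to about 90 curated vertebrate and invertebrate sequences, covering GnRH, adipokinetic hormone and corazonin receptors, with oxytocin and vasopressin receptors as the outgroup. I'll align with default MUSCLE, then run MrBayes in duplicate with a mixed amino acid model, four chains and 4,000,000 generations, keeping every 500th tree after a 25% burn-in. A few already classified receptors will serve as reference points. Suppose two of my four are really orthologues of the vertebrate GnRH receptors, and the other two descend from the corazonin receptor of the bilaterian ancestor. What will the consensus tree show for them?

Orthologues should group by descent, whatever their annotations say, and your sampling includes both relevant families and a suitable outgroup. The conserved transmembrane regions generally carry enough signal to separate these groups.

Could the chains still reflect their starting trees? For about 95 sequences of one protein family, four million generations with four chains is a reasonable run, and the major divisions usually settle well before the finer branches. Independent runs are also unlikely to agree on the same arbitrary grouping. You can confirm convergence in the standard output, with split frequency deviations around 0.01 or below and potential scale reduction factors near 1.

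The consensus should therefore split your four proteins into two pairs, probably with high posterior support. Two will fall in the GnRH receptor clade, most likely just outside the vertebrate sequences, and can be named GnRH receptors. The other two will group with the invertebrate corazonin receptors, outside the combined GnRH and adipokinetic hormone receptor branch, and should be named corazonin-type receptors.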